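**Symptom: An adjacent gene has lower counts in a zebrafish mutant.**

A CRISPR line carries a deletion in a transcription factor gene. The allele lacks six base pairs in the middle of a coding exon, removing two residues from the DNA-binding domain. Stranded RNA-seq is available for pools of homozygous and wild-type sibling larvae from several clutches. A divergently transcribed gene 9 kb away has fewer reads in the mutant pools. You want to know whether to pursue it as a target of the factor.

**Action:** Test the decrease with a standard differential expression model that compares genotypes within clutches. The gene count table is a suitable starting point for this allele.

A change beside a deletion can mislead when the missing DNA contained termination signals. Promoters that survive on either strand, including unannotated ones, may then make extended RNAs that invade even a divergent neighbor. Such alleles call for inspection of stranded coverage across the entire interval. Here, only six bases within a coding exon are gone, and the gene's end and all the intergenic DNA remain in place. Proceed with the routine analysis.

1. Verify each pool's genotype from reads covering the edit, since mislabeled or mixed pools distort the fold change.
2. Review library quality, sample clustering and staging records. A developmental delay can shift many genes without any of them being a target.
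3. Count uniquely mapped reads per gene, using the strand setting that matches the library kit.
4. Supply raw counts for all genes to DESeq2 or edgeR, with clutch and genotype in the design. Treat each independent pool as one replicate.
5. Report the neighbor's fold change and adjusted p-value. Plot its normalized counts by clutch to see whether the direction is consistent.
6. Confirm the decrease by RT-qPCR in fresh larvae, normalizing to stable reference genes.
7. Try rescue with the wild-type factor or examine an independent allele. Nearby variants are inherited with the edit and could also affect expression.

**Interpretation:** A reproducible decrease makes the gene a reasonable candidate target, and rescue supports dependence on the protein. Calling it a direct target requires further evidence, such as binding at a regulatory site whose mutation changes expression.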